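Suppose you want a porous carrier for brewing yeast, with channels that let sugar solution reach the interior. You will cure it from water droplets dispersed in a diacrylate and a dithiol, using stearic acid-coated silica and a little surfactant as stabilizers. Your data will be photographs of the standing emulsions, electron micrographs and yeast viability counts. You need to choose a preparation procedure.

Question 1. Why not simply blend both stabilizers into the monomers?

The order of addition can decide whether you get a foam at all. With coated hydroxyapatite in such monomers, surfactant added just before the last water portion gives stable emulsions and, at moderate particle loads, connected pores. Preliminary evidence is that adding it first prevents stability and adding it last leaves pores shut.

Question 2. How do you find out what suits silica?

Test it, because transfer to other particles is unproven and labs disagree even about hydroxyapatite. Prepare three small batches, each receiving its water in three portions. Add thiol-diluted surfactant before the first portion, before the third, or after the third. Keep dose, dilution and total shaking the same.

Question 3. Two batches stand without separating. Which do you use?

You cannot tell yet, since a stable emulsion may cure with sealed pores. Fracture both foams and look for windows in the micrographs. If neither has any, fewer particles or more surfactant is worth trying, followed by fresh viability counts. Otherwise, take the simplest order giving open foam that the yeast tolerate.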